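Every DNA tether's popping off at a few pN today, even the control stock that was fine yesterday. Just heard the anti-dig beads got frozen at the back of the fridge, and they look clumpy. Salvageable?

Probably not, so I'd use an unfrozen lot or coat fresh beads today. Freezing aggregates beads and can damage the antibody, which fits both the clumps and a good control failing at a few pN. Sonication may separate them, but it won't restore the antibody.

To confirm, run the control DNA with borrowed or fresh anti-dig beads, keeping the buffer and other beads the same. Healthy tethers should hold 10 to 20 pN for at least several seconds. If they still pop, replace the streptavidin beads, if you use them, since they may have frozen too. Then remake the buffer and oxygen scavenger.

If this is your only stock, bath sonicate an aliquot in cool water for 30 seconds, wash twice in buffer with BSA to remove shed antibody, and let the clumps settle. Try ten tethers with single beads from the top, and give up if most break early. Store the replacements in two tubes, well away from the back wall.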